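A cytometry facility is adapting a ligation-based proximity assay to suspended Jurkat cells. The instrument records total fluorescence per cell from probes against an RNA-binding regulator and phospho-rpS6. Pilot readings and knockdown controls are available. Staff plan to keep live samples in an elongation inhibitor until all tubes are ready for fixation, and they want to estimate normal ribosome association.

Fluorescence is background plus a term proportional to the pairs surviving until fixation. Hence (treated − knockdown)/(vehicle − knockdown) estimates their survival, provided epitope levels hold steady. Stalling ribosomes does not force this ratio to one, because regulators needing active translation can leave during emetine or prolonged, concentrated cycloheximide. Stagger the tubes so that each gets only 100 µg/ml cycloheximide for 15 minutes at 37 °C before fixation. Since proteins may differ, verify a ratio near one and no rise in phospho-eIF2α, an initiation arrest marker. Otherwise, reduce or remove the drug.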